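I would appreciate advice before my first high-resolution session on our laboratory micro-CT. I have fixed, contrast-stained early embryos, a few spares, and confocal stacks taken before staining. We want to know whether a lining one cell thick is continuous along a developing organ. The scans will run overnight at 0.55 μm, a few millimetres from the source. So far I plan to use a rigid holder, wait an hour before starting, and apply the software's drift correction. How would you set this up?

The most useful change is to shield the embryos from radiant heat. They will be warmed throughout the night, however long you wait beforehand, and thin linings can blur or collapse. Realigning projections will not restore tissue that has changed shape.

Set each embryo in just-melted cocoa butter inside a roughly 4 mm plastic straw. When it is solid, cover the embryo's position with a few snug turns of reflective Mylar, which turns heat away but passes most X-rays. Tape it beyond the imaged region and confirm that it clears the source all the way round.

Let the mount settle, then take two projections at one angle, several minutes apart. Continued movement calls for more film or more distance. The benefit has not been well quantified, so try a spare with the wrap first and without it afterwards.

Begin segmentation with a simple threshold, because the butter looks uniform at this scale despite its crystals. Verify the lining histologically, and compare lumens with your confocal stacks, as even sharp scans can show shrunken tissue.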